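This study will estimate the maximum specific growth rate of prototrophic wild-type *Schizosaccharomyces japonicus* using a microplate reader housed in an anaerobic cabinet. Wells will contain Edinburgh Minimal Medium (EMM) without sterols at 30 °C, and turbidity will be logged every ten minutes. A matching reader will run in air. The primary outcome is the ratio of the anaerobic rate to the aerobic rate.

The ratio will be calculated only in a medium that has passed a qualifying run in our cabinet. This species can approach its aerobic rate without oxygen in EMM at 37 °C, yet anaerobic growth in EMM varies between laboratories, for unidentified reasons, and sometimes fails altogether. Flat curves in EMM alone would therefore not establish a need for oxygen.

**Inocula.** Overnight aerobic cultures will seed anaerobic precultures in the same medium, purged of oxygen. These will seed the wells at the end of exponential phase. Only growth that continues after this passage will count, since even oxygen-dependent *S. pombe* completes a few divisions after transfer.

**Qualifying run.** At 30 °C, we will follow replicate anaerobic wells of *S. japonicus* in EMM and in yeast extract with supplements (YES), alongside aerobic EMM wells. Viable *S. pombe*, passaged anaerobically in both media, will be the negative control.

**Decision rules, in order.**

1. If *S. pombe* continues growing, we will check for oxygen and repeat the run.
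2. If it stops and *S. japonicus* sustains anaerobic growth in EMM, we will retain EMM.
3. If *S. japonicus* fails only in anaerobic EMM, including at the preculture stage, we will replace the medium.
4. If it also fails elsewhere, we will examine the strain, media and equipment.

**Replacement.** YES will serve if a rich medium is acceptable. Otherwise we will use yeast nitrogen base without amino acids, containing 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine, with nothing omitted. Both support anaerobic growth at 30 °C, although their selection rests on no direct comparison with EMM.

**Estimation.** Once growth is confirmed in our wells, we will prepare fresh inocula as above, fit log blank-corrected turbidity against time during exponential growth, and report the ratio of slopes using the same medium in both readers.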